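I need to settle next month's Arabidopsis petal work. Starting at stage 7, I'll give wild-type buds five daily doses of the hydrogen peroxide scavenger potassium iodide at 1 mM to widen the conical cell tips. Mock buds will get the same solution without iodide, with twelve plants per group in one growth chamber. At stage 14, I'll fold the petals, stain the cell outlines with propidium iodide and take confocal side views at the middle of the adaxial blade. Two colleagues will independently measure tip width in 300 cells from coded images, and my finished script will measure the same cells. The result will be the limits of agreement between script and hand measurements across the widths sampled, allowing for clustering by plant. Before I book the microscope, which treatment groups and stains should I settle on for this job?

My result is a comparison between ways of measuring the same cells, so the iodide has only one job, which is to supply some wider tips. Potassium or a slight osmotic effect might contribute to the widening, and that would matter if I were attributing it to peroxide. But a wide tip tests the script whatever made it wide. A potassium chloride group, a peroxide rescue or a stain for reactive oxygen would add work without changing how I interpret the limits of agreement.

Could the stain interfere, given that it also contains iodide? It goes onto both groups at stage 14, after the cells have taken shape, and brief exposure at ordinary staining concentrations is very unlikely to reshape them. The treatment itself might widen the tips less than I hope, but I would see that in the hand measurements, and my claim already extends only to the widths sampled.

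Folding deserves more thought, because a compressed cell or an off-centre optical section can misrepresent a tip. My colleagues and the script could then agree closely on a width that the living cell never had. However, they all work from the same images, and I am reporting whether the script can stand in for a person measuring those images. That conclusion holds even if the section is imperfect. If blunter tips are harder for either method to delimit, the differences will change with width, which is something this comparison ought to reveal.

I also see little room for the agreement to be artificially good. The script is finished, so I will not be tuning it to these measurements. My colleagues work independently from coded images, and allowing for clustering prevents 300 cells from posing as 300 independent plants. One chamber and one petal region limit the scope without biasing the paired differences.

I am confident the design suits its purpose, however well the script turns out to perform. I will book the microscope for the 1 mM potassium iodide and mock groups, twelve plants each, with propidium iodide as the only stain.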